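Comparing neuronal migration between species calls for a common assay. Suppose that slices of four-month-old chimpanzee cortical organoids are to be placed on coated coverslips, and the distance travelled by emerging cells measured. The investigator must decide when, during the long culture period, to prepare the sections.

Sectioning early to limit necrosis risks the whole assay. Mature human organoid slices attach to coated glass in chips when fresh, but fail after floating for days or weeks. Whether chimpanzee tissue behaves alike is untested, so follow the schedule that works for human tissue. Keep the organoids intact, cut 200–250 µm sections on plating day, and plate after 1–3 hours in the incubator. Tolerate some central death: in human cortical slices, the core tends to fall away, leaving a ring that attaches and sprouts. Plate any such rings as well.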